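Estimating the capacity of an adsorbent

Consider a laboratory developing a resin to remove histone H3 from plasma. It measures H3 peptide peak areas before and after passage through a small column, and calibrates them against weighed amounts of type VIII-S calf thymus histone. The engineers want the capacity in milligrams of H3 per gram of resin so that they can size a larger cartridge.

The calibration must be corrected first. Type VIII-S should be treated as mixed core histones, probably mostly H4 and H2 variants. Counting its whole weight as H3 inflates capacity by 1/f, where f is the H3 mass fraction, and leaves the cartridge undersized. Recalibrate with recombinant H3. Alternatively, measure f by LC-MS/MS, confirm it by quantitative immunoblotting because short H3 peptides can be undercounted, and multiply the apparent capacity by f. The expected composition rests on evidence from one laboratory, so always use the value for the actual lot.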